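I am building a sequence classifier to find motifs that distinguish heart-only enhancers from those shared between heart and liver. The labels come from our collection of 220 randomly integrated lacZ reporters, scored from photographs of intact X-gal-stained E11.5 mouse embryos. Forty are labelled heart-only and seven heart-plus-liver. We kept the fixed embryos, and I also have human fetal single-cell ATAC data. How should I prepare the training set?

The usual approach is to turn every unrecorded organ into a zero, but here that may put shared enhancers into your heart-only class. Liver staining can go unseen in unambiguous-looking embryos, probably because the liver is naturally coloured and lies just beneath the heart. The error falls on the very distinction you want to learn, and cross-validation against the same labels cannot repair it. Establish the labels by sectioning first.

1. Review the photographs for each organ separately, and recode unsectioned liver negatives as "not detected in whole mount". Treat these as missing during training.

2. Queue all forty heart-only enhancers for histology. To order the queue, depth-normalise and log-transform the signal at each one's strongest overlapping peak, then z-score across cell types. Begin with those highest in liver populations, erythroblasts included. Never relabel from ATAC alone, as it predicts activity modestly and your data differ in species and stage.

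3. Arrange explicitly for embedding without xylene, which could dissolve the stain and manufacture more false zeros. The sequence after 70% ethanol is 80%, 95%, three changes of 100%, and paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, at 20 minutes per bath. Ask for xylene-free dewaxing and mounting too.

4. Have heart and liver cut at 5 µm, with uncounterstained bright-field images for signal and haematoxylin and eosin images for morphology.

5. Count an embryo as positive when at least two sections show stain in liver cells beyond that in a nontransgenic control. Verify that earlier staining remains. Note whether the cells are erythroblasts, since their motifs may differ from hepatocyte motifs.

6. Cut additional embryos for new domains, and assign a label when three independent ones agree. Store positive/scorable counts and the examination method with it.

Then train on the verified labels. The general miss rate is unknown, so do not assume a noise rate or extrapolate one from your highest-ranked candidates.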